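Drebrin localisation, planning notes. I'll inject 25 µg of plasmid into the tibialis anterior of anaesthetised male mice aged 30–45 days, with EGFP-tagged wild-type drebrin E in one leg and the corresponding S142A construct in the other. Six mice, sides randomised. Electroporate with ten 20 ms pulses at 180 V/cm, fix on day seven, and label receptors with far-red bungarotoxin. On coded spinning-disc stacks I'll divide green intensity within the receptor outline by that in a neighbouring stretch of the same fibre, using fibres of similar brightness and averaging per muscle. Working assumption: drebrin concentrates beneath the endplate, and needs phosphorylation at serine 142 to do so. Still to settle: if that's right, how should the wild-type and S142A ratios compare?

A ratio of 1 means no enrichment. Could EGFP itself raise it? EGFP has no affinity for endplates, and although extra sarcoplasm there may add a little signal, both constructs carry the same tag at similar brightness, so this wouldn't create a difference between legs.

If phosphorylation at serine 142 drives recruitment, wild-type drebrin will accumulate beneath the receptors, while S142A, which cannot be phosphorylated there, will be distributed much as in the neighbouring stretch. I'll compare muscle means as six within-mouse pairs.

Prediction: the wild-type ratio should be clearly above 1, and the S142A ratio consistently lower, approaching 1 if the requirement is absolute.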